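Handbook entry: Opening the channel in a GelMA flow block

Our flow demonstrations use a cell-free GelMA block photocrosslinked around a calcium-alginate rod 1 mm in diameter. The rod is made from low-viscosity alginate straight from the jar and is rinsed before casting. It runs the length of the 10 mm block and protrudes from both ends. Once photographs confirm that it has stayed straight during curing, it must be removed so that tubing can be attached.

Most people would reach for citrate, and here that is right. Alginate needs shortening when enclosed particles must escape through crosslinked GelMA. This rod leaves an open exit at each end.

1. Soak at 37 °C in 55 mM sodium citrate in phosphate-buffered saline until the rod liquefies, because citrate removes its calcium crosslinks.
2. Flush the channel with buffer, since flow carries out even long chains.
3. Check one block made with fluorescein-labeled alginate, because removal results differ among labs. Wash longer if the channel walls still fluoresce.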